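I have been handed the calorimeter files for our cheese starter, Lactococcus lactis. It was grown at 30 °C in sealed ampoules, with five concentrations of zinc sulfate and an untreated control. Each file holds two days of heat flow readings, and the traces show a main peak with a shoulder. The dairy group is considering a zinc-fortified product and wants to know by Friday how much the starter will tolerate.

I could fit an exponential to each early rise, but that would say nothing about the shoulder, which may be a metabolic phase with its own sensitivity. The early rate also blends maximal rate with nutrient saturation, and zinc could move these so that they cancel. I need both quantities for every phase.

First I will integrate heat flow P to get cumulative heat H, and plot P against H. That removes delays and straightens exponential growth. I will cut the curves into consecutive phases using peaks and shoulders, dropping transitions and stress tails. I must neither sum the segments nor restart H.

Each phase gets P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate, H0 is heat at nutrient exhaustion, and Hf is the half-saturation constant. If the inoculum matters, its heat equivalent joins the leading H.

From the peak (Hm, Pm), I will scan s between 0.5 and 1, taking H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. After trying neighboring peak coordinates, I will keep the smallest residuals.

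Can I trust the fit? I want a residual standard deviation below about 1.5% of peak power, a first-phase initial slope matching r0·H0/(H0 + Hf), and stability when I vary range and peak height. Near s = 0.5 I cannot separate r0 from Hf, and phases peaking before H0/2 stay unfitted.

Then comes the comparison that answers the question. For each phase I will plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose), joining increasing doses. From the control at (0.5, 0.5), downward means lower maximal rate, toward the origin means lower apparent affinity, sideways means compensation, and y above 0.5 means stimulation.

Friday's report will give both coordinates per phase, tie any IC50 to its phase and quantity, and claim no mechanism.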